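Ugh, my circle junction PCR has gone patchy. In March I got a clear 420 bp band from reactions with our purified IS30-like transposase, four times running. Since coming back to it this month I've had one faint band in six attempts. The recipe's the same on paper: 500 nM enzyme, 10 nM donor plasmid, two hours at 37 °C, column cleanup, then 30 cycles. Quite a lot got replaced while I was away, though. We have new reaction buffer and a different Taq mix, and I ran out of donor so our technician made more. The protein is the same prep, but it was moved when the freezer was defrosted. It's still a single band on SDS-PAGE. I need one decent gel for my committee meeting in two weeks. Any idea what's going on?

I'd suspect the protein first, because warming during the move could kill most of its activity without changing SDS-PAGE. But one faint band in six means you're near the detection limit, where any of these changes could matter.

Test the PCR first, since that takes an afternoon. Run tenfold dilutions of a March reaction, or the old amplicon, with the new Taq and the old type if you can borrow some. Spike one dilution into a recent cleaned-up reaction to check for inhibition. Then set up transposase reactions side by side, changing one thing at a time.

1. The protein may have lost activity. Try an aliquot that escaped the move, if there is one. Otherwise, spin it hard, remeasure the supernatant and test 250 nM, 500 nM and 1 µM. Start a fresh prep now and freeze it in single-use aliquots.

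2. The new donor may be dirty or differ in topology. Run it uncut, check the concentration by dye or gel, and sequence both ends. Supercoiling helps some transposases but can hinder end joining by a copy-out enzyme, so a more intact prep could even work worse. I don't know which yours prefers, so compare equal amounts of uncut donor and donor cut once in the backbone before adding enzyme. If it's mostly relaxed and cutting doesn't help, remake it from the original stock in the same strain.

3. The buffer may be off. Make your own from the March notes, checking pH and magnesium and adding fresh DTT.

4. The Taq mix may be less sensitive. If the dilutions show that, go back to the old one or run an annealing gradient.

Also check whether March included a no-enzyme control. A donor that expresses transposase can form junctions in E. coli, so the old prep could have supplied the band itself. PCR on any leftover old donor would reveal that.

For the committee gel, use fresh protein, fresh buffer and verified donor in whichever form worked better, going to 35 cycles if needed, with no-enzyme and no-template lanes. Keep old amplicon well away from your setup bench. If time runs out, reamplify saved March reactions with their controls and label them as such.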